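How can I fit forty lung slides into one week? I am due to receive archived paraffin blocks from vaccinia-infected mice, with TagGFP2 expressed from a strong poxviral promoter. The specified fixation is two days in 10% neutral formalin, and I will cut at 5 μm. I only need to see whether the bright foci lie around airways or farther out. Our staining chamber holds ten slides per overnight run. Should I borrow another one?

You may not need it. In this kind of material, TagGFP2 can be seen directly after embedding. Antibodies make it brighter but show much the same distribution, which is all you are asking about.

Success is uneven across labs, and a strong promoter does not ensure it. Begin with three slides: an unstained known positive, its immunostained neighbour, and a reporter-negative lung, preferably with similar inflammation.

For direct viewing, heat at about 60°C only until the wax melts. If some persists, try two 3-minute xylene baths, confirming on a spare that the signal tolerates them. Pass through 95% ethanol, 75% ethanol and distilled water for about 3 minutes apiece, then apply aqueous antifade containing DAPI. Skip blocking and retrieval.

Find the airways by their nuclei, set the green exposure just under saturation, and reuse it for the negative. You want cell-shaped signal well above control levels that agrees with the stain. Should it miss many cells, stay with antibodies. With good agreement, image the rest directly and save your chamber for sections adjacent to weak or blank ones.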